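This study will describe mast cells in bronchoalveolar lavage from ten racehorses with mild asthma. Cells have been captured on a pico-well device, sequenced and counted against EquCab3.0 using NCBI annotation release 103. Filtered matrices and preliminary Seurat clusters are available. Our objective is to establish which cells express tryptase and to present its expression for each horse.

We will identify mast cells by MS4A2, FCER1A, LTC4S, HPGDS and GATA2, then review their highest fold-change markers for incongruous names, starting with RET. Tryptase appears to bear that symbol in this annotation, so querying TPSAB1 or TPSB2 could falsely suggest absence.

We will translate the candidate from our reference and require strong homology to human tryptases, an intact catalytic triad and about 275 residues, against roughly 1,100 for genuine RET. If it qualifies and tracks MS4A2, each horse's counts will be reported as "tryptase (annotated as RET)", without specifying which tryptase gene.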